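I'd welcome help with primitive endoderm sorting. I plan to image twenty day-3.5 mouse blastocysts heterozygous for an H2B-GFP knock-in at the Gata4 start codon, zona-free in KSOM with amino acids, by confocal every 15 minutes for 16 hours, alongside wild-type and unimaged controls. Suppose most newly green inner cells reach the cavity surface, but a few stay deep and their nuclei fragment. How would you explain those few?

Those few are most likely primitive endoderm precursors that failed to reach the surface and underwent apoptosis. Sorting involves both cell movement and the removal of misplaced cells, and a histone label shows the resulting nuclear fragmentation well.

The reporter could mislead you because H2B-GFP is stable and can outlast GATA4, so a green cell need not still contain the protein. For that to undo the explanation, the deep cells would have to be carrying old label unrelated to endoderm specification. But you watched them turn green, which indicates recent activity at the Gata4 locus, and most cells doing the same went to the cavity surface. Some might switch the gene off shortly before dying, but they would still be cells that began the endoderm programme and were eliminated. Imaging damage is also an unlikely explanation if deaths are this sparse and the embryos develop like your unimaged controls.

I would describe them as mispositioned, Gata4-reporter-positive precursors removed by apparent apoptosis during normal sorting.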